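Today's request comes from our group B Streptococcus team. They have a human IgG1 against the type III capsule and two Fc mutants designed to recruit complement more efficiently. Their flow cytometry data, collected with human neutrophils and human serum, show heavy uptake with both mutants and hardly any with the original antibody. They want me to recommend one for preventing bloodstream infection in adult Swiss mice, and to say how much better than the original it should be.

A quick answer would quote the human serum gap as the benefit in mice and write off an antibody that may protect them. Wild-type IgG1 can look almost inert with human complement yet drive phagocytosis with mouse complement. I know this only from limited pneumococcal evidence, so I need to measure it for this organism.

The essential change is adding 2.5% serum from our Swiss mice to the selection assay. That little can work with human neutrophils, and I'll go higher only if a positive control is barely above background.

1. I'll establish that the three antibodies bind equally.
2. I'll make twofold dilutions from about 8 µg/mL in the mouse serum and in 2.5% pooled human serum stripped of IgG and IgM.
3. For both sera, I'll run no antibody, an unrelated IgG1, and each candidate with serum held at 56°C for 30 minutes. Losing the mouse signal on heating would support complement as its source.
4. I'll coat fluorescent cells of the challenge strain for 20 minutes at 37°C, add a neutrophil for every ten bacteria, shake for 30 minutes and fix. Confocal images will confirm ingestion.
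5. I'll compare raw mean fluorescence, since setting the original to one would hide its improvement between sera. In each serum, the advantage is the original's concentration divided by the mutant's at matching uptake, or a lower bound if they never match.
6. I'll recommend from the mouse curves, preferring a mutant that works in both sera, and confirm it in 5% normal human serum.

If the gap narrows, I'll tell the team to expect a modest benefit, though the mutant may well still win. I can't turn these curves into a protective dose. They should give the original at the mutant's dose and at roughly triple that, then assess bacteremia and survival separately in males and females.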